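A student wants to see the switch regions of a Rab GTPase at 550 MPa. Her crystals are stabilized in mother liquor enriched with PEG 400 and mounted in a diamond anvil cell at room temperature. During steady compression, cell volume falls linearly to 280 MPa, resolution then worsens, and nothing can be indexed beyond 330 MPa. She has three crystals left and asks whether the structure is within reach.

Question 1. Does 330 MPa set the limit for these crystals?

Not necessarily. Driving a crystal straight through a conformational transition may scramble it into mixed conformers, whereas an orderly switch is thought to be slow. A continuous ramp can understate the usable range by half or more, and she cannot count on order returning at the target.

Question 2. How should she treat the next crystal?

She should park it overnight, for 12–16 hours, near 220 MPa. That is two-thirds of the threshold and within the linear region. Fainter spots there are no reason to abandon it. After remeasuring the pressure, she can go up to 550 MPa, perhaps by 50 MPa every 5–10 minutes, and collect when pressure and cell stop drifting. The best settings are unknown, so a failure calls for a fresh crystal held longer or at another pressure.

Question 3. How will she know that it crossed the transition intact?

She should find usable diffraction and look for a break in volume against pressure, possibly even an expansion. She should judge loop changes against an ambient structure in the same medium, since PEG itself can order loops.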